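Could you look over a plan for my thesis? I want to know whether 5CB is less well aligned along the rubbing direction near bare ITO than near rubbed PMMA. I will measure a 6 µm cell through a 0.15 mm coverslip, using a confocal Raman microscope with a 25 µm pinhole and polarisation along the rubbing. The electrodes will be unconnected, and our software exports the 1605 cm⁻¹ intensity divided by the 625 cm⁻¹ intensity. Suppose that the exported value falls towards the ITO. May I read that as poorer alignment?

Yes, that is the appropriate reading. Depth comparisons in these cells go wrong when people use raw field-off/field-on ratios, since switching alters signal collection unequally through the cell. You will apply no field, and your exported value already cancels losses shared by the two bands. The 625 cm⁻¹ band also stays constant as the polarisation rotates in the cell plane, which makes it a suitable denominator for your question.

Go ahead as planned. Locate the PMMA interface, then step towards the ITO with the same polarisation and acquisition settings throughout. Choose positions that lie inside the liquid crystal and are far enough apart for the microscope to resolve. Repeat the scan at several spots so that you can put an uncertainty on each value, and plot the exported values against depth with no further correction.

If the decline exceeds that uncertainty, report less alignment along the rubbing direction towards the bare electrode, consistent with lower initial order there.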